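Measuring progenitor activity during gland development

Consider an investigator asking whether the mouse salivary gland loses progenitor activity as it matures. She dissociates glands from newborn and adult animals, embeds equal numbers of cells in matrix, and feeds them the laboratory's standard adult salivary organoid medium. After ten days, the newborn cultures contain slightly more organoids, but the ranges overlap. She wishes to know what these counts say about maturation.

An organoid count reflects both the cells and how well the medium suits them. Identical feeding can therefore handicap one age. In mouse pituitary, factor-rich adult medium suppresses neonatal formation. Cutting the factors to RSPO1, EGF, a p38 inhibitor and cholera toxin greatly increases neonatal yield while leaving adult yield about the same. The evidence is narrow, and salivary tissue needs its own test before either the effect or the recipe is assumed.

The investigator should omit each supplement in turn and divide the resulting count by the count in complete medium. Ratios below one identify factors to retain, while ratios above one suggest hindrance. She should then test the retained factors together, since single omissions can miss redundancy.

The decisive step is to split at least three independent preparations of each age between this reduced medium and the complete one. She compares ages within each and tests the age-by-medium interaction, allowing for shared preparations. If newborn yield climbs while adult yield holds, the original medium concealed a difference, and the reduced medium provides the main comparison.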